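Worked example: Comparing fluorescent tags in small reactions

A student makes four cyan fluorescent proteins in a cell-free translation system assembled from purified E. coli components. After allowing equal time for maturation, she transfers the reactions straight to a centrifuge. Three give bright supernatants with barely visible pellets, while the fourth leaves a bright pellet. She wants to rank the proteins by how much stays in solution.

Such readings arise because centrifugation sediments large aggregates and leaves dissolved molecules behind. Aggregated fluorescent proteins can still shine, so both fractions may give a signal.

The separation can mislead when cells are sonicated first, because aggregates may be dispersed into the supernatant. Solubility in E. coli is therefore better judged by extraction with a mild detergent such as B-PER, without sonication. Reports on this differ among laboratories, so anyone working with cells should check by lysing a divided culture both ways.

These proteins, however, went directly from synthesis to the centrifuge. No lysis step could have fragmented their aggregates, and the ordinary reading holds.

The student should resuspend each pellet in reaction buffer to the volume of its supernatant, subtract a no-template blank, and measure within the linear range. She then divides supernatant fluorescence by the sum of both fractions, treating differences within replicate scatter as ties. The fourth protein is the least soluble under these conditions. A gel would account for dark protein, and any claim that the others are monomeric would require size-exclusion chromatography.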